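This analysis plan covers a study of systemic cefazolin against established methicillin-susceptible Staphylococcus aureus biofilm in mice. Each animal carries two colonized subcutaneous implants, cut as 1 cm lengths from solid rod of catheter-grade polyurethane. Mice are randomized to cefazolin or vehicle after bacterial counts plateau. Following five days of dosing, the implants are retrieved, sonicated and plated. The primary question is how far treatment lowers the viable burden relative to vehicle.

Drug activity can be underestimated when subcutaneous implants are hollow, because a lumen without flow becomes plugged by tissue and immune cells and may shelter bacteria. Such tubing calls for splitting before inoculation and placement with the lumen downward. These rods are solid, so their biofilm already lies on surfaces exposed to tissue, and they will be used whole.

We will average the two log10 CFU values within each mouse. We will then report the vehicle mean minus the cefazolin mean, with a 95% confidence interval, treating the mouse as the experimental unit.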